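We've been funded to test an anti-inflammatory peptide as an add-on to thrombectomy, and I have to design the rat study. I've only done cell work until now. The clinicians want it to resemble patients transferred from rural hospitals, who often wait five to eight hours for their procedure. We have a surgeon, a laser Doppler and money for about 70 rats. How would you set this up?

I'd use transient filament occlusion of the middle cerebral artery, giving the peptide intravenously at withdrawal, but pilot the duration first. Rats usually complete most of their infarct within about three hours. Reopening at five to eight can worsen swelling, bleeding and mortality beyond leaving the artery blocked, whereas patients selected for late thrombectomy generally have good collaterals and salvageable tissue.

Spend about 18 rats comparing two, four and six hours with permanent occlusion, assessing survival, swelling and TTC infarct volume at 24 hours. Keep the six-hour group even if four hours matches permanent occlusion, because later reflow into damaged vessels can push infarct volume above that plateau. This applies mainly to hypertensive rats and may not hold in your strain or model, so look for it in the pilot.

Take the longest tolerable duration that still spares tissue. If only two hours works, tell the clinicians you are matching tissue state rather than clock time. If the long delay is essential, distal clip occlusion gives better survival but needs a craniotomy and produces subtler deficits. It also lets you ask whether the peptide limits late reperfusion injury, provided you include permanent occlusion controls. Judge the peptide against vehicle rats reopened at the same time, since a useful drug might only bring infarcts back down to the permanent size.

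Use four rats to check peptide exposure, and randomize the remaining 48 to one dose or vehicle, with surgeon and assessors blinded. Allowing for losses, 18 to 20 per group detects roughly a 28% reduction if the SD is 30% of the mean. If the peptide is meant for the ambulance, dose during occlusion instead.

Use 280 to 320 g Sprague Dawley or Wistar rats, ideally both sexes, with silicone-coated 4-0 filaments sized to weight. Keep them at 37 °C under isoflurane and wake them during occlusion. Require a Doppler drop of at least 70% and confirm reflow, setting exclusions beforehand. Provide analgesia, fluids and wet mash, avoid NSAIDs, and agree humane endpoints with your vet.

Make edema-corrected infarct volume at seven days your primary outcome, using cresyl violet because TTC is unreliable by then. Add neurological scores, adhesive removal and hemorrhage grading, and report deaths by group. Save adjacent sections for Iba1 and neutrophil staining, which tests your mechanism without extra rats.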